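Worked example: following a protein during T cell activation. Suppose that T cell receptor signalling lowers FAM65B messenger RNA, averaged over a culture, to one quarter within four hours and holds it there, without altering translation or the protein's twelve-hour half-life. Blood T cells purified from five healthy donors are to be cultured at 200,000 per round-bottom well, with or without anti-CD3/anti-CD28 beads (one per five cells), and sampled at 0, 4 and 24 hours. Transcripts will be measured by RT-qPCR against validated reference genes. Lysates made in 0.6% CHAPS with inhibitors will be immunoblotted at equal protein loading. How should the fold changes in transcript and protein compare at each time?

RT-qPCR reports current message, whereas the blot reports accumulated protein, including molecules made before stimulation. If synthesis fell immediately to one quarter, relative protein would follow 0.25 + 0.75 × 2^(−t/12), with t in hours, giving 0.85 at four hours and 0.44 at 24. A gradual fall in message raises both values slightly.

Culture alone could change FAM65B expression and mimic a response. However, the bead-free wells experience the same conditions. If receptor signalling did nothing, the two cultures would drift together and their ratio would remain one, so time-matched comparisons deal with this.

Equal loading measures FAM65B as a share of total protein, so growth of activated cells could dilute the band. Growth is negligible at four hours, and with one bead per five cells it should be modest at 24. A rough 20% gain in protein per cell would move 0.47 to 0.39. Erasing the lag would require nearly a doubling across the culture, which is unlikely.

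Protein should therefore fall later and less than transcript. Relative to time-matched unstimulated cells, both start at 1. At four hours, transcript is 0.25 and protein roughly 0.9, probably indistinguishable from control on a blot. At 24 hours, transcript remains 0.25 and protein is roughly 0.4–0.5.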